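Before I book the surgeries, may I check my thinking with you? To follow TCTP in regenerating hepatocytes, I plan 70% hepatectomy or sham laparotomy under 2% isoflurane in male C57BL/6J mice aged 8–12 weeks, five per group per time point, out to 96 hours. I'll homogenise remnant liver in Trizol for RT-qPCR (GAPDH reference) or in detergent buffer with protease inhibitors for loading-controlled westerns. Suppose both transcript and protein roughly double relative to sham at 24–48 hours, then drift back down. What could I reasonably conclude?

You could reasonably conclude that TCTP is transiently upregulated, about twofold in both mRNA and protein, in regenerating liver, and that the rise very probably comes mainly from hepatocytes.

The thing I'd pause over is that a homogenate also contains Kupffer cells, endothelium, stellate cells and recruited leukocytes. Could they be responsible? They make up perhaps a third or more of the cells, but they are small, and an extract weights cells by their RNA and protein content. Hepatocytes occupy about 80% of liver volume and supply roughly 90% of that material. TCTP is also an abundant, widely expressed protein that hepatocytes make themselves, so it isn't like a macrophage marker whose entire signal comes from a minority population. If the other cells supplied around a tenth of the baseline signal, their contribution would have to rise about elevenfold to double the total. Even starting from a fifth, it would take sixfold. That is a lot to ask of an already abundant gene product, and the cell mixture doesn't shift anywhere near that much in two days.

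The timing points the same way. In mice, hepatocytes grow and enter the cell cycle over the first two days, with DNA synthesis peaking at roughly 36–48 hours. The non-parenchymal cells mostly proliferate later, from about day two to day four or beyond, when your signal is already falling. Time-matched shams account for anaesthesia and laparotomy, and having the western agree with the qPCR means the result doesn't rest on GAPDH alone.

I'd describe it as a transient induction of hepatic TCTP coinciding with the main wave of hepatocyte proliferation, with the parallel mRNA rise suggesting that regulation is at least partly at the transcript level. Whether regeneration needs TCTP would be a later, loss-of-function question. For following its expression, the design is sound, so go ahead and book the surgeries.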